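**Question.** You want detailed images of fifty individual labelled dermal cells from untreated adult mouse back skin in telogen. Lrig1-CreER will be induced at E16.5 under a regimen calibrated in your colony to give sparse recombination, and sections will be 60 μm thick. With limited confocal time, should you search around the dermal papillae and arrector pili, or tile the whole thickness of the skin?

**Model answer.** A targeted search trusts a marker to stay within its reputed territory. That trust fails when conditions differ from those under which the territory was mapped, and further populations become labelled. For Lrig1-CreER, efficient induction does this, adding abundant dermal sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer.

Here, however, recombination is sparse, and this rests on calibration in the same colony, not on dose alone. Under those conditions, label lies mainly in arrector pili and dermal papilla. Tiling would spend most of the session on empty fields.

Take the targeted approach. Find follicles at low magnification, inspect each papilla and attached muscle, and collect stacks through well-separated labelled cells until you have fifty.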